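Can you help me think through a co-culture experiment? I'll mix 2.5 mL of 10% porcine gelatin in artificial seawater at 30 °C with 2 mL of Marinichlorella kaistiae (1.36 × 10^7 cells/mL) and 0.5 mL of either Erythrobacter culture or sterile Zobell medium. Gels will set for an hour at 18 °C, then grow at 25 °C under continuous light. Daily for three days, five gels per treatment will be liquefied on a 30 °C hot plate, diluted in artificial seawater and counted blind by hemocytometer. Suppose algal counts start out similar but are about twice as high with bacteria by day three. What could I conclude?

I want to know whether a cell has the same chance of being counted in both treatments. Equal losses cancel in the ratio, and similar starting counts suggest that recovery is initially equal. By day three, though, bacteria might have softened the gelatin, making their gels easier to melt and mix. Since 30 °C is near the melting range of this 5% gel, that deserves a thought.

To create a twofold difference, however, I would have to miss half the control algae while recovering nearly all the others. The whole gel is melted and diluted, with no filtration or pelleting to discard cells, and brief warming in seawater should not destroy these walled algae. Incomplete melting or clumping on that scale should be obvious as lumps or patchy chambers. I would use warm diluent, mix just before loading and count cells within clusters consistently, but I would not expect recovery to explain the result. The bacteria are also too small to be mistaken for green algal cells.

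The other difference is that one treatment receives grown culture while the other receives fresh Zobell medium. That contributes roughly 0.5 g/L of peptone against 50 g/L of gelatin in both, so it changes the total organic load little. Fresh medium is unlikely to halve algal numbers at a tenfold dilution. Carried-over vitamins or other bacterial products could help the algae, but that would still be a bacterial effect. A cell-free filtrate would show whether living partners are needed.

I would conclude that adding Erythrobacter culture promotes the growth of M. kaistiae in this gel, giving about twice the cell density by day three. That does not mean twice the growth rate or necessarily twice the biomass, and it leaves open whether the benefit comes from carbon dioxide, growth factors or nutrients released from gelatin.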